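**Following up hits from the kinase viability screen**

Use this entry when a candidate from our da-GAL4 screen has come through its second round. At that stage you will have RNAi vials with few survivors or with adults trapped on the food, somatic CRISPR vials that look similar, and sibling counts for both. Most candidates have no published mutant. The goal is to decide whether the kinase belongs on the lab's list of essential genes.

1. Record the hit as “reagent phenotype, requirement unconfirmed.” Sickness has many causes, so two methods can agree through separate artifacts.
2. Test at 25°C, 29°C, and 29°C with Dicer-2, including hairpins against dispensable genes. Effects that need the strongest setting or recur across targets are suspect.
3. Generate germline deletions with the guide line, nos-GAL4 and UAS-Cas9. Never skip this step, because the decision rests on nulls. Sequence two independent frameshifting alleles lacking essential coding sequence, and check for a host gene that cutting could disrupt.
4. Score trans-heterozygotes at the screen temperature against Mendelian expectations and control crosses. Invert vials before eclosion, since trapped adults otherwise resemble developmental lethality.
5. List the kinase as essential if nulls reproduce the phenotype. Add rescue where possible to tie the defect to the gene.
6. If nulls are normal, rerun each reagent in null and wild-type backgrounds, because a verdict applies to one reagent only. Compare knockdown-to-sibling counts using an odds ratio and confidence interval. Protection fits genetic compensation, while persistence without a functional target marks an artifact.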